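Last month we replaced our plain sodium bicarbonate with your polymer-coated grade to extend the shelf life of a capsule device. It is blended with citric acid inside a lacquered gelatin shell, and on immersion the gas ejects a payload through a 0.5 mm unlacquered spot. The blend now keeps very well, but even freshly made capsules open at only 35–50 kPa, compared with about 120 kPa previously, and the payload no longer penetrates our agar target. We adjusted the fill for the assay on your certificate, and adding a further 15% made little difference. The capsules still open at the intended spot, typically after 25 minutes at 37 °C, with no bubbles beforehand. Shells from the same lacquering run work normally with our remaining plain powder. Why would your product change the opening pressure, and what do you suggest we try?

The likeliest explanation is that our coating slows gas generation too much for your device. The bare gelatin spot appears to weaken as it hydrates, so its opening pressure depends on timing. Plain bicarbonate builds pressure while the spot is still strong, whereas the coated grade gives it time to soften and yield at 35 to 50 kPa. Extra powder helps little because the limit is how quickly the small amount of incoming water reaches the bicarbonate.

To confirm, add the same few drops of water to each blend at 37 °C and follow gas volume with a syringe. Slower early output from the coated blend would support this, as would earlier opening of your plain capsules. Then add excess water to check that the final yields match.

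I would first replace 25%, 50% and 75% of the coated bicarbonate with plain, keeping total bicarbonate constant, and record opening time, pressure and agar penetration. Check storage stability on the best blend, since the plain fraction remains moisture sensitive.

If none meets both needs, this grade may not suit your device. Try a thinner or faster-dissolving coating, or return to plain bicarbonate with undried citric acid monohydrate, filled and sealed in foil at 15 to 19% RH. That should preserve pressure for about three days, but longer storage needs testing. Dried or anhydrous acid could recreate your problem, because the acid's own water helps drive the reaction. Avoid desiccant, which makes gelatin brittle.

If you need a slower blend for shelf life, protect the spot while pressure builds. Where the capsule passes from acid to neutral fluid, try an enteric coat over the body and spot, possibly with more water-permeable polyurethane replacing the lacquer beside the powder. A smaller or thicker spot may also restore pressure, but will probably delay opening.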